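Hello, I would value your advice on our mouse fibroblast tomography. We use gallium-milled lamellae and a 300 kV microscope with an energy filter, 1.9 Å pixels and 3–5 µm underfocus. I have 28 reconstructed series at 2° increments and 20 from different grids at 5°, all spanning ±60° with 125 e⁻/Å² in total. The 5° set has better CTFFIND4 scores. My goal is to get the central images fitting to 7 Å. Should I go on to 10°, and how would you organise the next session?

I would use 3° and put the effort into thinner lamellae. Your 5° images received about 5 e⁻/Å² each, against about 2 for the others, so their better scores are expected. Maximum fitted resolution is a different measure, and for untilted lamella images it is nearly flat from roughly 1 to 9 e⁻/Å². It varies with local thickness, most likely because signal from many depths, each at its own defocus, smooths out the outer Thon rings.

Here is how I would proceed.

1. **Extract the right numbers.** In each series, choose the image in which the beam is perpendicular to the lamella. Note its fitted resolution apart from its score.
2. **Relate them to thickness.** Measure between the two lamella surfaces in each tomogram, and plot fitted resolution against that distance. Colour the two sets differently. I expect them to follow much the same trend.
3. **Set the milling target.** See what thickness corresponds to 7 Å, then polish to it or image only regions that meet it. You can start with an upper limit around 180 nm, a practical figure for averaging that your plot may revise.
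4. **Verify the change.** Remeasure thickness on the new lamellae and see whether their fits go further. Your two sets came from different grids, so compare their doses only where thicknesses overlap. A score increase does not show that you are closer to 7 Å.

As for the increment, n = 120/increment + 1 gives 41 images at 3°, with about 3 e⁻/Å² apiece. At 10° you would have just 13, and should expect poorer patch tracking, template matching and averages. Targets smaller than ribosomes might prefer steps finer than 3°.

The support for this advice is correlational and narrow in cell type, so let your fibroblast plot set your expectations, and do not extend the conclusion about dose to high tilts.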